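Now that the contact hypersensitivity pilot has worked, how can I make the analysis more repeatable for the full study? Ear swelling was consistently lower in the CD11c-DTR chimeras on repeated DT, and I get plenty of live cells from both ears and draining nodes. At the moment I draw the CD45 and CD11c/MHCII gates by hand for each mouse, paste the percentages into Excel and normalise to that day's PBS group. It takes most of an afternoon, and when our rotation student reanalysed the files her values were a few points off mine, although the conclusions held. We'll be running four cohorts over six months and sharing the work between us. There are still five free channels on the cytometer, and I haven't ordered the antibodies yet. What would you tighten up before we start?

I'd replace the hand gating and pasting with one shared gating template and a script, and add DC subset markers before you order. A few points between analysts is normal, and your pilot sounds solid.

- Use the spare channels for XCR1, CD11b, CD301b (Mgl2), CD64 and CD26, trying them on spare inflamed tissue first. With repeated DT, CD64+ inflammatory DCs may fill the CD11c/MHCII gate and hide good depletion. To check this in your ears and nodes, count them separately from XCR1+ cDC1s and CD301b+ cDC2s, and judge depletion on those two subsets.
- Build the template in FlowJo from the pilot files and that test stain, with separate ear and node versions. Set boundaries using FMOs and inflamed PBS controls, and adjust only per run, blind to treatment.
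- Export counts to an R script that joins them to a sample sheet. Analyse unnormalised values with cohort as a blocking factor, keeping PBS normalisation for plots.
- Add counting beads and report cells per ear or node, since inflammatory influx distorts percentages.
- Order six months of each antibody from one lot and titrate it. Match cytometer settings to fixed bead targets and run fresh compensation controls each time.
- Randomise treatments within cages, fix the primary endpoint now, and have one blinded person measure each cohort's ears.

Before cohort one, independently run the same five or six files through the template. Wherever you and your student still disagree, write a rule with an example plot, then freeze that version.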